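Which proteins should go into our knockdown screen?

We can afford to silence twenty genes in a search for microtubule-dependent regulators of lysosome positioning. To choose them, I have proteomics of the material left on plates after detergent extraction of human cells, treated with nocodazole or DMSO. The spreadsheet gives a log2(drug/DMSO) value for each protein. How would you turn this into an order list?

Most people would order the twenty most depleted, but that could discard dynein, a major lysosome motor. Dynein, dynactin, BICD2 and LIS1 can rise as tubulin falls, apparently by relocating to the nuclear envelope, which your plates retain. Each ratio reflects gains on other structures as well as losses from microtubules.

Confirm that tubulin and MAP4 fell, then shortlist both depleted proteins and complexes that rose together. The effect may differ between lines, so before ordering, image the risers with and without nocodazole, unextracted and extracted, checking the nuclear rim first.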